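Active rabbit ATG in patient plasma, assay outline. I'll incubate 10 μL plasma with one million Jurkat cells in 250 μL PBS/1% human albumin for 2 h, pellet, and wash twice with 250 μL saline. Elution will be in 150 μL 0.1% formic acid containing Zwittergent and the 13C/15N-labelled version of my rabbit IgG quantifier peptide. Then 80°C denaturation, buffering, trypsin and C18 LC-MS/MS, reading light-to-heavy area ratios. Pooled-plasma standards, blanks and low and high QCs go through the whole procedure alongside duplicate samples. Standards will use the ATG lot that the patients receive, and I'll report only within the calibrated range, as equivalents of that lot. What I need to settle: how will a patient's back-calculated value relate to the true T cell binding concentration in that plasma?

The instrument counts a rabbit IgG peptide, so binding specificity comes entirely from the cells and washes. I wonder first about ion suppression from residual plasma, cell material or Zwittergent. The heavy peptide co-elutes and is suppressed equally, so the ratio holds unless signal approaches noise, which the low QC would reveal.

What would I see with no active antibody? Nonbinding rabbit IgG, which outlasts the active fraction in patients, could carry through. Leaving roughly 10 μL at each of three aspirations carries over less than 0.01%, against specific capture of perhaps several percent. Sticking to cells or plastic could add more, but should matter mainly in late samples near the lower limit. Plasma spiked with nonimmune rabbit IgG would size that.

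Incomplete capture, elution and digestion are shared with the standards and should largely cancel.

I therefore expect the back-calculated value to track T cell binding concentration approximately proportionally, within assay error. A result of 5 μg/mL means the plasma gives as much Jurkat-bound antibody as 5 μg/mL of that lot. The absolute mass of binding antibody is smaller, because only part of the lot binds, which your reporting in lot equivalents properly allows for.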